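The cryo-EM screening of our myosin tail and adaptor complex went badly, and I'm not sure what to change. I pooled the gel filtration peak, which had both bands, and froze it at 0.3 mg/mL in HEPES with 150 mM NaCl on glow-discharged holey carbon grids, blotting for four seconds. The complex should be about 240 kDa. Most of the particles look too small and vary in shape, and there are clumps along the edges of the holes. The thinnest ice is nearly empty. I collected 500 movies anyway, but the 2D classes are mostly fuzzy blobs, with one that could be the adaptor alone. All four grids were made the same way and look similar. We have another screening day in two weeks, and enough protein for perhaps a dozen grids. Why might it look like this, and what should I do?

Most likely the complex is falling apart, through dilution, contact with the air-water interface, or both. At 0.3 mg/mL you have only about 1.25 µM, and the small particles and possible adaptor class fit dissociation. Clumps and empty thin ice also suggest interface damage and exclusion from the thinnest areas. A flexible tail could add to the blur, even in intact complexes.

Before freezing again, rerun a little sample on gel filtration at 0.3 mg/mL, and compare native and crosslinked material by negative stain or mass photometry. Both of those require dilution, so an intact native complex points strongly to freezing damage. If only the crosslinked sample survives, stabilization is the priority. Clumps in stain suggest aggregation before freezing.

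Use fresh central peak fractions and spin them for ten minutes just before freezing. I'd divide the twelve grids like this:

- Make three with native complex at 1.5 to 3 mg/mL, to favor binding and fill the holes.
- Make three at 3 to 5 mg/mL, if you can reach it, with about 4 mM CHAPSO added just before freezing. Detergent protects against the interface but demands more protein.
- Make four with crosslinked complex, two with detergent and two without. Start with 0.5 to 1 mM BS3 for 30 minutes at room temperature, quench with Tris and repurify. Check on a gel that you have mostly one species.
- Make two on graphene oxide or thin continuous carbon at about 0.05 to 0.1 mg/mL, using crosslinked material. Favor this route if concentrating costs too much protein.

Vary blotting between two and four seconds within each set, and examine medium ice as well as thin. Only collect movies once you see consistently sized particles.

If it still dissociates, try GraFix, removing the glycerol before freezing, or test 75 to 100 mM salt if the tail stays soluble. If it is intact but the classes remain fuzzy, trim the tail to the adaptor-binding region.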